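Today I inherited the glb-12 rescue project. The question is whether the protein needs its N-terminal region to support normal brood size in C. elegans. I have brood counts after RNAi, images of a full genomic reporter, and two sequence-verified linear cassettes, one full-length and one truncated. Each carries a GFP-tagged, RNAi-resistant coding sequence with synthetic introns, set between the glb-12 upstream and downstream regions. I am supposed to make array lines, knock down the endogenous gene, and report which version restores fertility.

The routine would be to inject each cassette with a marker and count progeny from marker-positive mothers, but that could make a working protein look dead. These flanks drive somatic gonad expression only when the native glb-12 introns are present. Recoding removed them, and the synthetic ones do not replace their tissue-specific contribution. A failure to rescue would then tell me nothing about the N-terminus.

I can keep both cassettes and supply the introns separately.

1. I will confirm that the reporter behind our images contains the whole gene. If so, those images give me no reason to trust the flanks alone.
2. I will amplify three short pieces from genomic DNA, covering intron 1, introns 2 plus 3, and intron 4, and purify them.
3. Each mix will contain one rescue cassette at 25 ng/µL, **all three intron pieces at 2–6 ng/µL each**, and myo-2p::mCherry at 2.5 ng/µL. The pieces count toward total DNA when I calculate carrier.
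4. Both versions will get identical fragment amounts, since otherwise I could confuse an expression difference with a functional one. I will also make comparison lines without fragments.
5. Before counting broods, I will image at least ten animals from several lines for each construct, against those comparison lines and the genomic reporter. I need GFP in the somatic gonad itself. Because arrays are mosaic, a red pharynx cannot vouch for that tissue.

Presumably the pieces join the cassette in one array and act as enhancers. The mechanism and the responsible intron are unknown, and the gain has not been quantified, so I will keep all three pieces and rely on my imaging. If we later move to single-copy insertions, the introns must go inside the construct.

I can interpret a failed rescue by the truncation only when it is visibly expressed in the gonad and the full-length version rescues.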